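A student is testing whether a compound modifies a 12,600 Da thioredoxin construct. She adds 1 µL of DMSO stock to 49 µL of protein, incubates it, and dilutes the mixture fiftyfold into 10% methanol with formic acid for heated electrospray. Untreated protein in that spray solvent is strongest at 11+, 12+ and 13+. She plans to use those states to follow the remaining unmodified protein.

**1. What would be wrong with immediately moving the windows down two charges?**

It would correct for a shift that these samples have no reason to show, and lose signal. Charge can fall when roughly 5–15% DMSO is sprayed from a heated source, even with acid-unfolded protein. Near 15%, the drop can be two or three charges, despite DMSO's low volatility.

**2. How much DMSO does she actually spray?**

The incubation contains 2%, and the fiftyfold dilution leaves 0.04%. That is far below the range of concern. Up to about 3%, charge generally changes little or rises slightly, so her original plan is sound.

**3. Which windows should she use, and how can she confirm them?**

Using m/z = M/z + 1.007, she should centre them at 1146.5, 1051.0 and 970.2. Reports on DMSO are not uniform, so she can check the full spectrum of her usual vehicle control. The selection should contain the tallest peak, and shifting it one charge in either direction should not increase the summed intensity.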